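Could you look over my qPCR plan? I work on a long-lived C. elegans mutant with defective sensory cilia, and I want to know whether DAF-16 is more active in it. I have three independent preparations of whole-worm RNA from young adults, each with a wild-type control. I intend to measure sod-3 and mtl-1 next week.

Add DAF-16-repressed genes such as dod-24, dod-17 and C32H11.4. Young adult daf-10 mutants lower these without inducing your two reporters, although their longevity largely needs daf-16. Average −ΔΔCt separately for induced and repressed targets. A consistent fall in the latter suggests activation even when the former stay flat.

These genes have other regulators, so also compare your mutant with its control in a daf-16 null background. Claim dependence only if the fall shrinks, with a significant interaction in a two-way ANOVA on ΔCt. Cilia mutants differ, so revalidate each marker in yours.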